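An analyst would naturally assume that beads carrying lead-binding DNA hold lead by recognising it. In dilute buffer, however, the DNA backbone and support catch several metals regardless of sequence, so recovery exaggerates how selective the DNA is.

A formulator likewise trusts the membrane in a drug release test. Yet nylon can keep some drug, possibly by holding the lipid vesicles that carry it, making lipid-rich formulations seem slow. Both readings include an overlooked solid's contribution.

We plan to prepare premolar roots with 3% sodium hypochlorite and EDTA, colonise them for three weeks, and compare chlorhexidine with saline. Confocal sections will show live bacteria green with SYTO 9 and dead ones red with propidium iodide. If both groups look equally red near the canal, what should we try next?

Here too, dissolved molecules meet an extensive surface that may hold them.

| Case | Molecule | Solid | False impression |
|---|---|---|---|
| Extraction | Lead | DNA-coated beads | Recognition |
| Release | Drug | Nylon | Slow delivery |
| Roots | Dye | Dentin | Killing in both groups |

Shared background could hide a real difference. Hypochlorite, especially with EDTA, can make bacteria-free dentin stain red, fading with depth, probably because eroded matrix retains dye.

Start again with fresh roots, since rinsing cannot repair them. Instrument with saline, open the tubules with the shortest effective exposure to sonically activated 17% EDTA, and rinse with ultrapure water. Image uninfected roots after each treatment. If hypochlorite later becomes a treatment, expect that red/total fluorescence may overstate its killing.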